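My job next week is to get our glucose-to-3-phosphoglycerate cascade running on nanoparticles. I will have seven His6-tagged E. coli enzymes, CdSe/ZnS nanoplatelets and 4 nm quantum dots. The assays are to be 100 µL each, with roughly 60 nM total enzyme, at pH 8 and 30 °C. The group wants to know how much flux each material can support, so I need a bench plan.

The flux I will read comes from clusters that form when multimeric enzymes, carrying several tags apiece, bridge the particles. How I build them therefore matters. My instinct would be to use one enzyme cocktail, but on these platelets pathway order gives more flux than a cocktail, and reverse order gives less. Going enzyme by enzyme costs only about an hour.

I'll begin with ratios, simulating the cascade with kinetic constants measured on the particles. That can almost double output.

Particle concentration deserves particular care. Taking the dots from 0.63 to 25 nM should give about eightfold more product at seven hours, so I'll cover that range with enzyme held fixed. For platelets I'll work around 1.25 nM, since too many reduce flux.

Each platelet tube starts with buffer and its full dose of particles. Each dot tube gets one seventh of its dots before every enzyme, because portioning raises flux further with these dots. In both cases I'll add the first enzyme of the pathway, mix gently, wait 10 minutes, and move to the next until all seven are in.

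Every tube then gets the same 4 hours at 4 °C in the dark, safely above the 3-hour minimum. Substrate and cofactors go in afterward. I'll set the reader to mix for 3 seconds before each once-a-minute reading, as vigorous shaking lowers flux.

Since results differ from lab to lab, I need to see the gain here. I'll make pathway-order, reverse, cocktail and portioned-particle assemblies three separate times each, matching amounts and incubation, alongside a particle-free control. The cocktail also differs in timing and mixing, which makes the reverse tubes useful because they take just as long as the forward ones.

I'll book the extra hour and use pathway order, returning to the cocktail only if no ordered version beats it by more than my preparations vary.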